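A trawler can unload its catch with its transmitter silent. Software that recognises a port call only from a position inside the harbour then misses the visit and joins two voyages into one, although a landing receipt would show that the boat had docked.

A comparable error affects antibodies raised against a kinase's recognition motif. They also bind sites matching only part of it, so a search restricted to complete motifs undercounts their targets. Each rule makes a common feature of positives compulsory, and thereby loses the exceptions.

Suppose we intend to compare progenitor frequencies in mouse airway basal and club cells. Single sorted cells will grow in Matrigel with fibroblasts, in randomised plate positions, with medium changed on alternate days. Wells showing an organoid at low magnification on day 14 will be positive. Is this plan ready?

The compulsory feature is now visible size, and a small clone is the silent visit or partial motif. If either population grows less per founder, it may falsely appear to contain fewer progenitors. Mammary luminal progenitors are undercounted about twofold in this way, but any airway bias must be measured.

Before running it, add a secondary colony assay shown to support both airway populations. Harvest and replate each well individually, whether or not anything can be seen. Colonies from apparently empty wells would expose the undercount, so tally these for each population. Calculate frequency from all wells that yield colonies, and present output per positive clone as its own result.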